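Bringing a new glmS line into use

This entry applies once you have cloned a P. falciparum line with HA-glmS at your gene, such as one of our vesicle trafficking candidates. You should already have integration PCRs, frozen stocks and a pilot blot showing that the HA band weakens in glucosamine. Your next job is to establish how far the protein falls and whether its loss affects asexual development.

Our reference for normal expression is always the unedited parent. Your pilot shows that the switch works, but the insertion may have moved the starting level. We cannot yet predict such shifts, so we check every locus.

1. Thaw the parent alongside independent clones, and split each into glucosamine and control cultures. Run at least three biological replicates to separate consistent shifts from culture variation.

2. Collect samples at matching stages. Edited parasites may cycle at a different speed, so equal hours can mislead.

3. Assay all samples without relying on HA, which the parent lacks. Never skip this step. Use an antibody to the native protein or targeted mass spectrometry. Our fallback is RT-qPCR in unedited coding sequence, corrected for primer efficiency and labelled as a proxy, since RNA need not track protein.

4. Normalise to your loading control or reference gene, and record three values with confidence intervals: B (untreated clone / untreated parent), r (treated clone / untreated clone) and W (B × r). Quote depletion from wild type as 100 × (1 − W) percent. The distinction matters because a 60% drop from a doubled baseline is only 20% depletion.

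5. Confirm that the treated parent expresses and grows normally, to exclude effects of glucosamine itself. Compare r from anti-HA with r from the native assay, because disagreement makes W doubtful.

6. Score development in all four groups, aiming for at least three cycles, as effects can emerge late.

7. Read the phenotype beside B and W. With B near one, compare within the line as usual. With high B, a defect relieved by glucosamine points to excess protein. With W near one, arrange stronger knockdown or conditional deletion, because you have not tested a shortage. Never call a gene dispensable from low W and normal growth, since a little protein may suffice.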